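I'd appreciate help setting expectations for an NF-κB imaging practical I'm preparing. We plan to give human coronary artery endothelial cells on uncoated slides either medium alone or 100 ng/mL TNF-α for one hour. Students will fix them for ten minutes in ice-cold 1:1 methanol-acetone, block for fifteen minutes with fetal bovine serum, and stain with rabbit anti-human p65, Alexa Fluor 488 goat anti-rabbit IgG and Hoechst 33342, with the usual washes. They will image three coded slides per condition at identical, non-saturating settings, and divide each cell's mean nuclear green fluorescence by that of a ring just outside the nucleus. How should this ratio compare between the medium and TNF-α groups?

If your class ended up with two indistinguishable groups despite good staining and sound imaging, I would work back first to the state of the cells. Endothelial cells struggling on uncoated glass could round up or become activated, raising the baseline, and slide coding would not protect against that. However, they would have to be badly affected to hide the response to this much TNF-α. Cells that have attached and spread in serum-containing medium normally keep most p65 in the cytoplasm, and a look under phase contrast beforehand will show whether they have settled.

I would next consider fixation. Methanol-acetone precipitates proteins and can lose some soluble material, so preferential loss of cytoplasmic p65 could inflate ratios in both groups. It would need to remove most of that pool to erase the contrast, which is unlikely with a fixative routinely used for this stain.

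Timing is the other candidate, since newly made IκBα starts returning p65 to the cytoplasm within about an hour. With 100 ng/mL TNF-α continuously present, you may be slightly past the peak, but substantial nuclear p65 should remain.

You should expect a clearly higher ratio with TNF-α. Medium-only cells should show green cytoplasm around a darker nucleus, with ratios around or below 1, while most stimulated cells should have bright nuclei and ratios of roughly 1.5 to 3. Those values are estimates that depend on optics and background subtraction, and individual cells will overlap, but the practical should work as planned.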